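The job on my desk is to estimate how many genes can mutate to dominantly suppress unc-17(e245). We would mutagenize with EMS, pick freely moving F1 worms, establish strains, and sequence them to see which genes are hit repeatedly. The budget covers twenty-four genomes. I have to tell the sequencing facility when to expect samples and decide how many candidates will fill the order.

My estimate will rest on independent, inherited mutations, so I must plan backward from those. If I treat young adults, most fertile F1 candidates will give no suppressed line. Twenty-four picks would leave over half the order empty, with few repeat hits to work from. If I treat L1 to L3 larvae, nearly all will transmit. That decides the starting material.

I will bleach the stock, hatch the eggs in M9 overnight, feed to L3, and mutagenize for 4 hours at 0.05 M.

Siblings could also mislead me, since one mutation sequenced three times might pass for repeated hits and make the gene set look too small. I will split the parents across many plates at once and take one line from each productive plate.

Every candidate will be singled and judged by its F2. Most should give about three-quarters suppressed worms, and from those broods I will isolate homozygotes. To allow for sterile picks and occasional failures, I will aim for candidates from about thirty plates, and give the facility a date once twenty-four independent lines have passed the F2 check.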